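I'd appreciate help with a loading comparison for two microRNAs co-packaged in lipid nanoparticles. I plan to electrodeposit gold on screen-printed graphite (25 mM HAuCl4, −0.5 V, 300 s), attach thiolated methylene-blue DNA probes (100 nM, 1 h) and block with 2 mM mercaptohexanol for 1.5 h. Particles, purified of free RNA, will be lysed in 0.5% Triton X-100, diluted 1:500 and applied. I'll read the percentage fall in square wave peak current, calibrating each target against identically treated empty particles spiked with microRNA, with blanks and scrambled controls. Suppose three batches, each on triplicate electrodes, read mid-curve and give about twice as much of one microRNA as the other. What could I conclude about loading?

Detergent carryover is the first thing to size up. Diluting 0.5% Triton 1:500 leaves 0.001%, roughly 16 μM, against a critical micelle concentration of roughly 250 μM. So little nonionic detergent is unlikely to strip gold-bound thiols or weaken base pairing. Any modest adsorption also occurs in the standards, so it could hardly create a twofold difference.

Dilution below the micelle threshold could, however, let ionisable lipid recapture RNA. For an illustrative 30 nM of a 22-base microRNA, there is roughly 0.7 μM phosphate against roughly 4 μM ionisable lipid at a typical formulation ratio. That is enough lipid to bind it, but most is uncharged near neutral pH, and the spiked particles undergo the same lysis and dilution. Recapture or incomplete release would also have to favour one short RNA about twofold, which is unlikely for molecules so similar in size and charge.

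The remaining issue is whether probe or target runs out. Assuming a 20 μL drop, 100 nM probe supplies 2 pmol, of which perhaps a few tenths of a picomole attach. A 50 to 100 μL sample at 30 nM holds roughly 1.5 to 3 pmol, but diffusion reaches only about half a millimetre in 30 minutes, so local depletion and incomplete equilibration are plausible. Both are reproduced in standards read with the same volume and timing. Mid-curve responses show that the sensors are not saturated, and separate calibrations absorb differences in probe coverage and affinity.

Provided the twofold difference refers to calibrated concentrations and the controls are near baseline, the particles contain the two microRNAs at about a 2:1 molar ratio across these batches. This is a population average and does not show that each particle carries both. It implies preferential encapsulation only if the input ratio differed from 2:1.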